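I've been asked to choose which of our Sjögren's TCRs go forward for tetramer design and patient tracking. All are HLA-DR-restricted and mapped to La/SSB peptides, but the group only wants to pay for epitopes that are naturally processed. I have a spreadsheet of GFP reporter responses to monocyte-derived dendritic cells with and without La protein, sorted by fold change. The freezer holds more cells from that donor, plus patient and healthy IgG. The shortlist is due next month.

I can't just take the top rows. Dendritic cells make La and may already display it. A TCR that sees their copy would be bright in both conditions, score near one, and get dropped despite being just what we want. Above all, I need HLA blockade on unloaded cells and a quieter presenter.

First, I'll prepare dendritic cells alongside monocytes or PBMCs from the same matched donor. The weaker presenters may leave dependence on added La visible.

Next, I'll preincubate La with high-titer patient IgG for an hour, for final concentrations of 2 and 20 µg/mL, keeping that ratio if I titrate. Besides complexes, I need reporter alone, unloaded presenters, free La, patient IgG alone, La with healthy IgG, cognate peptide and an irrelevant TCR.

Both unloaded and complex-loaded presenters get anti-HLA-DR or its isotype at 10 µg/mL. I'll load dendritic cells during overnight LPS maturation, then culture 50,000 reporters overnight with 50,000 dendritic cells or monocytes, or 300,000 PBMCs.

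For each TCR and presenter, I'll take two differences in percent GFP-positive cells: loaded minus unloaded, and unloaded with isotype minus unloaded with blockade. Replicate variation and the irrelevant TCR will set my thresholds.

A blockable gain on loading earns a place on the shortlist. A high, blockable baseline keeps a TCR in contention, and I'll judge its response to added La on the quieter cells. GFP without presenters suggests tonic activity. I'll mark a peptide-only responder as poorly processed only if its baselines are low and the complexes activate another reporter.

Evidence for constitutive activation is thin, so I can't predict how many rows will change. Blockade also leaves alloreactivity and cross-reactivity open. Before I write "endogenous La" in the report, I'll need further donors sharing only the restricting allele, and a La knockdown in the presenters.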